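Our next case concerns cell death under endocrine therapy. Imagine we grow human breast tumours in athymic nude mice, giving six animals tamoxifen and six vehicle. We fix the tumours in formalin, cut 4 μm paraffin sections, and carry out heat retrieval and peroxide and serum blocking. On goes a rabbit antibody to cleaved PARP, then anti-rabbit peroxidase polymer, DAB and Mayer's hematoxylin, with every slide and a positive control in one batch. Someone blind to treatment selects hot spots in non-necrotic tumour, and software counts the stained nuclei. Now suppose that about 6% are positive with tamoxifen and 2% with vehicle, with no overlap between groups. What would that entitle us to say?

Let's start with what this stain was built for: formalin-fixed human tissue. It relies on a retrievable cleavage epitope, quenched endogenous peroxidase, and nothing in the section that the polymer recognises except the primary antibody. Our tumour cells are human and routinely processed, so what is new is the mouse around them.

Could we be staining mouse immunoglobulin? Nude mice have B cells and make antibody, so an anti-mouse reagent could give trouble. Ours is anti-rabbit, however, and any residual cross-reaction should mainly colour vessels, interstitium and necrosis. To explain our result, it would have to mark an extra four nuclei per hundred in non-necrotic tissue, specifically after tamoxifen. That is unlikely, and a section without primary would show it.

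We also rely on the chosen fields representing the tumour, whereas apoptosis in xenografts is patchy. Hot spots will overstate the overall frequency. But we select them blind and by the same rule in both arms, so selection is a poor explanation for a threefold difference with no overlap. It mainly limits what our percentages describe.

We can therefore say that tamoxifen increased cleaved-PARP positivity about threefold in hot spots of non-necrotic tumour at this sampling time, which is good evidence of increased caspase-mediated apoptosis in this model. We cannot read 6% as a whole-tumour death rate, or infer that the tumours shrank or that the drug acted directly through the tumour cells' oestrogen receptors.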